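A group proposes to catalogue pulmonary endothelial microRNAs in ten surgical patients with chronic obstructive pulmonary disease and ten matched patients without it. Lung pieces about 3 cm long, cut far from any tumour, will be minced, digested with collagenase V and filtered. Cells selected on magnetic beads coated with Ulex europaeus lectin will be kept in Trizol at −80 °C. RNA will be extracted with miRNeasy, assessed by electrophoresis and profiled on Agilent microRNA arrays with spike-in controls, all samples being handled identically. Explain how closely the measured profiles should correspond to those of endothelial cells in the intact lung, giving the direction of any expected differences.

The profiles should broadly resemble those of endothelium in the intact lung, with abundant species such as miR-126 remaining prominent. Warm digestion and loss of blood flow might seem likely to rewrite them, but isolation takes roughly a few hours, whereas most mature microRNAs persist for many hours to days. Changes should therefore be modest, with some stress-induced species rising and short-lived ones falling. Trizol and freezing then halt further change.

Lectin selection enriches endothelium without making it pure, so any red cell or epithelial carry-over will raise miR-451a or the miR-200 family, respectively, and dilute endothelial signals. Identical handling should make the processing shifts similar in both patient groups.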